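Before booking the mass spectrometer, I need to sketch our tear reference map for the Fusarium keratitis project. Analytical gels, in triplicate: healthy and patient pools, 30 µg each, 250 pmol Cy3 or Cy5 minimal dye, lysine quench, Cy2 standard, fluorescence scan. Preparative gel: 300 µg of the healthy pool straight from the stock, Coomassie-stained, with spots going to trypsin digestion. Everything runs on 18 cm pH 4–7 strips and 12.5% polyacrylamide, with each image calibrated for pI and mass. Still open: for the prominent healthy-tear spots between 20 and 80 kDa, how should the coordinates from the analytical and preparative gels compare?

Minimal CyDyes react with lysine amino groups, and each carries a single positive charge that replaces the one the lysine loses, so pI is essentially preserved. At 250 pmol per 30 µg, only a small fraction of protein molecules are labelled, nearly always with one dye, which adds roughly 0.5 kDa.

The scan sees those labelled molecules, whereas the preparative gel contains only unlabelled protein, so could the extra mass spoil the match? It amounts to about 2.5% at 20 kDa and 0.6% at 80 kDa. That means roughly a millimetre of migration at most, which is within the width of a prominent spot and ordinary variation between gels. The offset matters mainly for smaller proteins.

The prominent healthy-tear spots should therefore have essentially the same calibrated pI and mass coordinates on both kinds of gel, although the tenfold load will make the Coomassie spots broader. Sketch one reference map, cut the matching spots directly from the Coomassie gel, and transfer their identities to the fluorescent images.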